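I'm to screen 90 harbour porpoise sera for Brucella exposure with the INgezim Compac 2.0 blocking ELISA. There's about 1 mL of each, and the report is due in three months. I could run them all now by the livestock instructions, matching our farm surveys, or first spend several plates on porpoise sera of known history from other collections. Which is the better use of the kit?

Having no anti-porpoise conjugate doesn't matter, because a blocking format detects the kit's own antibody.

But that means I'd be measuring indirectly, by interference, with limits set in a different material. Any ingredient that interferes will pass for the thing I'm seeking, and each material brings its own amount of such background.

If porpoise serum brings more than livestock serum, I'll report exposure in animals that never met Brucella. Dolphin serum has that effect with this kit, probably from cross-reactive or nonspecific blocking. At the 40% cut-off, over a fifth of negatives read positive at 1:5, and some still do at 1:10. Dolphins are provisionally tested at 1:20, as true positives start dropping out at 1:40. I can't assume that porpoises share either the problem or the number.

So the known sera come first. I'll request culture-confirmed positives, and dozens of negatives from animals in human care with no wild contact, no suggestive history and earlier negative tests. Those may be scarce, but unclassified strandings can't replace them. Both sets go on in duplicate at 1:5, 1:10, 1:20 and 1:40. I'll discard any dilution that flags a negative, and screen at whichever remaining one catches the most positives.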